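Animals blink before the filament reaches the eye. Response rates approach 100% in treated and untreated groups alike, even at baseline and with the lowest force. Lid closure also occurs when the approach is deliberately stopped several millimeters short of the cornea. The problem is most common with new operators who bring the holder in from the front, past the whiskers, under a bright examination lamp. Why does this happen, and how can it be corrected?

The animals are reacting to the approach, since blinking without contact cannot reflect corneal touch sensitivity. A looming holder and brushed whiskers both trigger protective closure, while bright light adds squinting and repetition teaches anticipation.

1. Approach slowly from the side and slightly behind, clearing whiskers and lashes, then touch perpendicularly.
2. Use dim, diffuse or red lighting.
3. Habituate to restraint for two or three days, and space touches irregularly, at least 30 seconds apart.
4. Mix in approaches that stop short, training operators until fewer than about 10% provoke blinks.

If the problem persists, slow motion video will show whether closure follows whisker contact or the sight of the holder. Exclude trials with premature blinks, and repeat the affected baselines.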